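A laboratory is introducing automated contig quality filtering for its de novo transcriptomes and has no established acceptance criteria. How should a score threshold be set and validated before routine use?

Calibrate the threshold on data with known answers, choosing the most lenient cutoff that removes an adequate share of errors. Scores depend on depth and assembler, so validate a selection procedure rather than one universal number.

1. Assemble at least three representative datasets from species with good references, plus simulated reads. Label contigs as correct, fragmented, chimeric or redundant by alignment.
2. Define acceptance criteria beforehand. Reasonable starting points are retaining 95% of correctly assembled genes, losing no more than two percentage points of BUSCO completeness, and losing no more than five points of read mapping.
3. Collapse near-duplicates before scoring, because an accurate contig can lose its reads to a better copy and get a bottom score. If you compare scorers against accuracy, do so both with and without bottom-scored contigs, since they can change which looks better. Then sweep thresholds, plotting errors removed against correct genes lost.
4. Test the chosen rule on held-out datasets, comparing it with no filtering and a simple length filter. Inspect weakly expressed genes and paralogues separately, since BUSCO can miss their loss.
5. Pilot it on several routine projects, reviewing about fifty contigs on each side of the cutoff.
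6. Record versions and settings, and revalidate when the assembler, library method or taxonomic group changes.

If no threshold passes, use the score to flag contigs for review. Always archive rejected sequences with their scores so that missing genes can be recovered.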